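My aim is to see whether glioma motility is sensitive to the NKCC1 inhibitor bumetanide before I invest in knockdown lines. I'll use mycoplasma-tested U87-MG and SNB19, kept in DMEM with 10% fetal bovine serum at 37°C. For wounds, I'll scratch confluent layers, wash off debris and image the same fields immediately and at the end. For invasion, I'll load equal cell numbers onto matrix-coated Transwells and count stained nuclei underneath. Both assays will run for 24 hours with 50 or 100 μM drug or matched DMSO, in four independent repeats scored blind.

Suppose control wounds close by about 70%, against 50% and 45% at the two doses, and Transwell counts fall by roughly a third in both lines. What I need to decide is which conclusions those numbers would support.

Both of your readouts depend on cell number as well as movement, so the first question is whether bumetanide simply leaves fewer cells. With a doubling time of roughly 30 hours, controls would grow about 1.7-fold in a day. Losing a third of the Transwell count through growth alone would require around three-quarters of that division rate to disappear, or substantial death. A 20% slowing would cost only about 10%. Closure of a confluent scratch over 24 hours is also mostly migration, and yours falls by 29–36% in relative terms. Bumetanide is generally neither acutely toxic nor strongly cytostatic at these doses, so growth could contribute but is unlikely to explain the effect. A live/dead count in parallel wells would cheaply confirm that.

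The target is less certain. Bumetanide inhibits NKCC1 at low micromolar concentrations or below, and although serum binding reduces free drug, 50–100 μM leaves room for effects on other transporters. The small step from 50% to 45% closure fits near-saturation, but establishes neither a dose response nor specificity. That limits the mechanistic claim without undermining your screen.

Those numbers would support the conclusion that bumetanide reduces wound closure and Transwell invasion by about a third, most likely by impairing motility. They wouldn't show a separate effect on matrix penetration, since slower movement could explain both results, or prove that NKCC1 is responsible. I would go ahead with the knockdowns and test whether they reproduce the effect and blunt any further response to the drug.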